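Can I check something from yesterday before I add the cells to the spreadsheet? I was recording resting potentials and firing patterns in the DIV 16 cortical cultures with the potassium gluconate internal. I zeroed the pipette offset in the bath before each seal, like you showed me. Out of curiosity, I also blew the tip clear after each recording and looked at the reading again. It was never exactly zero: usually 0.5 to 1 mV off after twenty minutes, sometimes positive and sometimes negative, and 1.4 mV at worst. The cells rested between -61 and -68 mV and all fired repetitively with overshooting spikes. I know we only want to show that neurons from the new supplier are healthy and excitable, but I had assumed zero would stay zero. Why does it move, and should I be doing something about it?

Nothing is wrong, so go ahead and add the cells. A drift of 0.5 to 1 mV over twenty minutes, in either direction, is normal for a good rig.

Zeroing only cancels the offset present at that moment. The silver/silver chloride wires in the pipette and bath each act like a small battery, whose voltage shifts slightly with temperature, local chloride concentration and the state of the coating. Even your worst reading, 1.4 mV, cannot change the conclusion that neurons resting at -61 to -68 mV and firing overshooting spikes are healthy and excitable.

Keep checking and note the final offset beside each cell, but don't bother correcting for it. If it starts exceeding about 3 to 5 mV, or grows steadily in one direction, rechloride the wire and check the bath ground.

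One separate thing to record is whether the values are corrected for the liquid junction potential. With potassium gluconate, the true membrane potential is typically about 10 to 15 mV more negative than the reading, and zeroing in the bath doesn't remove that error. Reporting uncorrected values is fine as long as you say so.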